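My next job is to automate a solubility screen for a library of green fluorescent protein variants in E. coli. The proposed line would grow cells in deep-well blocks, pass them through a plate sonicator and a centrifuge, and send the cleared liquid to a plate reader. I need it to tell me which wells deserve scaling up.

I can't equate glowing liquid with dissolved protein. Bright variants may be largely insoluble, and bench experience says sonication can make them look soluble. Labs report differing results, and my plate format needs its own check, so I'll first split several cultures between sonication and B-PER detergent alone, spinning both identically. I'll read supernatants and equal-volume resuspended pellets, then compare the supernatant's share of the signal. My default will be B-PER with the sonicator bypassed. I'll treat its hits as provisional and scale up those that size-exclusion chromatography confirms.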